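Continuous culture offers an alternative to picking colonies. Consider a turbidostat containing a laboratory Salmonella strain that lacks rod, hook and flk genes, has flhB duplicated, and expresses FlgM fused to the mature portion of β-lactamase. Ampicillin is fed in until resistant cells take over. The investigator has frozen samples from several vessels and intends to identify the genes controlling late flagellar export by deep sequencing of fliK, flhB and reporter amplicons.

Resistant populations develop from any lineage that delivers the enzyme to the periplasm. Duplicating flhB suppresses the commonest class and exposes two that these amplicons miss. Roughly half the independent mutants may carry secY (prl) alleles, which send the unaltered fusion through Sec, although competition can skew their abundance. Others have partly impaired flagellar pores, allowing FliK to flip the switch with nothing to measure. Therefore, add secY, fliQ, fliP and fliR to the panel. Then purify clones and delete fliP from each. Continued resistance indicates a nonflagellar route.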